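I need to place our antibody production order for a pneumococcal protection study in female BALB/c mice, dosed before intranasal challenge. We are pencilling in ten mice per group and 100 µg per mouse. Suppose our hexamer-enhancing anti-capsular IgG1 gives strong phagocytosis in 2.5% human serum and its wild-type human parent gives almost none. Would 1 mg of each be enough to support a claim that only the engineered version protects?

Order more parent, because that claim may be wrong. As with at least one pneumococcal antibody, a parent nearly silent in dilute human serum can protect mice, roughly matching its mutant at triple the dose. Plan parent groups at 100 and 300 µg, alongside mutant and buffer. That takes 4 mg of parent and 1 mg of mutant, plus overage. First titrate both in 2.5% and more concentrated recipient-mouse serum with human neutrophils. If the gap narrows, enlarge the groups and the order. Keep the 300 µg group either way.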